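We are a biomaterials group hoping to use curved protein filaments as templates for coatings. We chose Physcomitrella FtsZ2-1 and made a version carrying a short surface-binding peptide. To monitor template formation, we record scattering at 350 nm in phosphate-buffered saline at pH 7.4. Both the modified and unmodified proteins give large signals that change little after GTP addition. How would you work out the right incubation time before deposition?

Scattering arises whenever protein gathers into large particles, including disordered clumps. A large signal that barely responds to GTP probably means your protein has already aggregated. This moss FtsZ does so at neutral pH, and your saline also supplies inhibitory sodium. Waiting longer or adding KCl will not solve that.

Begin with fresh, unmodified protein, purified in glycine at pH 9.5 from lysis onward, and remove its purification tag. Transfer it to 37.5 mM glycine, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, brought to pH 10 with KOH. This change matters far more than timing.

Record a baseline with 7.5 µM protein at 25 °C, then supply 5 mM GTP. Expect a delay followed by a rise. At 5–10 minutes, look for thin, mostly curved filaments by negative staining, and confirm their absence without GTP. That interval is your first deposition time to try.

Your peptide fusion may behave differently. Spin a small aliquot in the new buffer, measure soluble recovery, and repeat the filament check before scaling up.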